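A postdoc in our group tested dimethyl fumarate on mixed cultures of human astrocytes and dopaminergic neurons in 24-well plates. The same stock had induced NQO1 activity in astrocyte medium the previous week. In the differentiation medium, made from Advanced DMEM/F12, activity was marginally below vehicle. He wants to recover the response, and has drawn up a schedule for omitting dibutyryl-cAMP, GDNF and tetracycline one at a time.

He should swap the base first. Advanced DMEM/F12 medium can push astrocytic Nrf2 to an apparent ceiling without cAMP, GDNF or neurons, so his omissions would probably leave induction absent. Have him expose astrocytes alone to vehicle or drug for 30 hours in astrocyte medium, differentiation medium and Neurobasal/B-27. Divide each vehicle reading by the astrocyte-medium vehicle reading. A high ratio with no drug response suggests saturation, while a ratio near one with a clear response identifies a candidate. Supporting evidence is limited, so he should recheck induction and differentiation in mixed cultures.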